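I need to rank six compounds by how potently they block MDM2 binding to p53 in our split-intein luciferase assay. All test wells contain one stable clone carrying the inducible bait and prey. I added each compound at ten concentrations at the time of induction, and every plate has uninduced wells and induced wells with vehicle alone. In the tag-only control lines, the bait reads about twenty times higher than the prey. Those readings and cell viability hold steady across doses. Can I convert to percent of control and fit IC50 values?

Every test well contains the same bait and prey in the same clone, so your comparison is between doses on one fixed pair. Percent of control is the right scale.

Expression becomes a problem when a screen ranks different pairs whose abundances vary widely. There, background may climb less than proportionally with the product of the tag-only signals, so dividing by that product overcorrects, and a log-log line fitted to non-interacting pairs is needed. Your twentyfold difference between bait and prey is common to all wells and cannot reorder the compounds. You need no panel of negative pairs.

For each plate, average the uninduced wells to get U and the induced vehicle wells to get V. Convert each reading S to 100 × (S − U)/(V − U). Fit a four-parameter logistic curve against log concentration, and rank the compounds by IC50, with confidence intervals from independent repeats. Check that each curve reaches both plateaus, and report a bound if inhibition never reaches halfway. As usual, confirm that the leading compounds do not inhibit the reporter itself.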